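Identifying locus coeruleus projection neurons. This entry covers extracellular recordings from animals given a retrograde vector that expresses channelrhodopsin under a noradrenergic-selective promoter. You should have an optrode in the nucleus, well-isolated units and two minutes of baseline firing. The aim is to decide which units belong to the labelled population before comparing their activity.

Most people first deliver brief flashes and keep units that spike promptly. Here that sacrifices around a third to a half of light-excited cells, because small photocurrents take tens of milliseconds or longer to reach threshold.

1. Give ten to twenty 1 s blue pulses at about 20 mW, 15–20 s apart, so weak cells can charge and firing can recover.
2. Tag units whose counts consistently exceed the preceding second (paired permutation test, p < 0.01) and whose evoked and spontaneous waveforms agree. Slow responses count because activating these neurons appears to inhibit, rather than excite, untransduced neighbours.
3. Call unaffected or suppressed units untagged if nearby responses prove illumination. Never file a unit as ambiguous merely for slowness, since that recreates the loss.
4. Report short-pulse latency and jitter without changing labels, because both largely reflect photocurrent size.
5. Confirm that opsin is confined to dopamine β-hydroxylase-positive cells. Otherwise, strict timing is needed.
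6. Pilot the settings and collision-test some slow units. Support comes from young rat slices and other labs report mixed results, so your preparation may differ.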